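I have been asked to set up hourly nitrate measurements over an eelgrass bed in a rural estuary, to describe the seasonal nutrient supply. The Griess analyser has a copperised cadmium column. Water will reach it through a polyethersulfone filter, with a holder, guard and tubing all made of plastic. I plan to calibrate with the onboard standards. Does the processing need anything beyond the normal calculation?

The case I know to watch for is a Griess analyser drawing estuarine water through a copper antifouling filter. A fifth to most of the signal disappears there, and onboard standards miss it because they never pass through the intake.

Following my own sample path, I find plastic from the guard to the instrument. There is no copper part for the water to meet on its way in, so that bias cannot arise.

The copper coating on the cadmium does not change this. A copperised column is a suitable reductant and gives normal readings behind a copper-free intake. Nor do I need to allow for the estuary's own dissolved copper, because ordinary ambient concentrations are well below those that interfere. I have no part to test against plastic and nothing to correct for.

I will run blanks and standards, monitor the column's reduction efficiency and change the filter at service visits, as I would anywhere. Then I will calculate concentrations from the calibration in the normal way.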